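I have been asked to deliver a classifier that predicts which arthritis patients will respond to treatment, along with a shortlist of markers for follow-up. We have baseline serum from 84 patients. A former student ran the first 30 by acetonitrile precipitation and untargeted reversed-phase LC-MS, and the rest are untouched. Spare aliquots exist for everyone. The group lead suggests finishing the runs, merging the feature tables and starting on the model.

My shortlist will depend on the extraction, so that decision comes first. Direct precipitation may discard protein-bound metabolites, and no model can restore signal left in a pellet. Standards added with the solvent might not reveal the loss either.

The key change is making the serum 1% formic acid before it meets acetonitrile. I'll add 5.6 µL of 10% acid to 50 µL, vortex, hold briefly on ice, add 220 µL of cold acetonitrile, chill and spin. A smaller dose is insufficient, and adding acid to the student's old extracts won't rescue them.

First I'll prepare five pool replicates by each route. I'll switch if intensities rise, more features have coefficients of variation below 30% and 5%, and our priority compounds survive. Both polarities should gain signal, with precision improving chiefly in positive mode.

If I switch, all 84 need fresh extraction, because different preparations can put different markers on top. Only then will I train the model, selecting features within cross-validation folds. Better prediction is plausible, but the evidence is too narrow to promise it.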